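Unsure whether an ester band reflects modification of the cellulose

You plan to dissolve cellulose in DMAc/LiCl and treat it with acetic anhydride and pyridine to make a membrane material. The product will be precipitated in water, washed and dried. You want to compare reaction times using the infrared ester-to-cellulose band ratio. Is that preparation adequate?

Yes. Direct precipitation overstates attachment when DMAEMA and MBA are polymerized in this solvent at cellulose:DMAEMA molar ratios of 1:3 or 1:5. There, separate microgel particles dominate the ester band despite washing, and the mixture needs fivefold dilution with DMAc/LiCl, centrifugation and filtration before water is added.

Your acetylation contains no vinyl monomer or crosslinker, so nothing polymerizes and no such particles form. Leftover reagents and acetic acid wash out. Precipitate in water, wash thoroughly, dry, and compare the ratios across reaction times as planned.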